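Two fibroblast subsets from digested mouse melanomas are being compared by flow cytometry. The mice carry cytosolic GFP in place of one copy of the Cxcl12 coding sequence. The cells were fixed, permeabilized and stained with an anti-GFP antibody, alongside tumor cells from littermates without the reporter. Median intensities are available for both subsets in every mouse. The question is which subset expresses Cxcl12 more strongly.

Antibody reaches both the inside and outside of a permeabilized cell, so:

Measured signal = background + internal signal + surface signal.

When the target is CXCL12 protein, the surface term can include chemokine captured from neighbors, and identifying producers requires a surface-only stain and transcript data. Here the target is cytosolic GFP, which stays in the cell that made it. The surface term drops out:

Internal signal = measured signal − background.

Subtract each subset's reporter-negative median and compare the subsets within each mouse as usual. Higher signal indicates stronger reporter expression.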